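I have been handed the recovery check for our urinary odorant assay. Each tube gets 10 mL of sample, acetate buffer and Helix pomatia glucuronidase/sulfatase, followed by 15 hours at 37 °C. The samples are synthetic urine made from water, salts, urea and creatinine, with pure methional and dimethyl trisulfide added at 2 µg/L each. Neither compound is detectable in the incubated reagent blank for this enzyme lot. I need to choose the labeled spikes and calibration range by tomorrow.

Do I need to allow for an increase during incubation? With donor urine I would, because the snail preparation can bring both compounds up by a factor of ten or more, even though their functional groups give no hint of it. That increase needs something in the sample from which the odorants can be released or formed.

My samples are made from a defined recipe. Salts, urea and creatinine supply no precursors for these odorants, and the blank shows that the enzyme brings no detectable amount of its own. The concentration we added is therefore the most I should expect to find.

I will use the normal calculation: 2 ng/mL × 10 mL gives 20 ng of each labeled standard. I will add them after incubation, extract as usual, and calibrate from 1:5 to 5:1. Full recovery will sit at 1:1, with room below for losses during incubation. Recovery will be the measured concentration divided by 2 µg/L, and I will record that it applies to the synthetic matrix.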